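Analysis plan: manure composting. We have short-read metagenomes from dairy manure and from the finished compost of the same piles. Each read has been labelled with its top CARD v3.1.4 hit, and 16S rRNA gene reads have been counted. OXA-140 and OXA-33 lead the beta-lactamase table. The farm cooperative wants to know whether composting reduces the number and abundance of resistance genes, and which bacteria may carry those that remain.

We will first align the reported references against their whole families and merge every wholly contained entry with its full-length allele. In this release, OXA-140 and OXA-33 are partial duplicates of OXA-4, which therefore becomes our candidate in preference to the more familiar OXA-1. Leaving the labels separate would inflate richness, split abundance and send us seeking hosts for two genes where there may be one. Where several alleles contain an entry, all will remain candidates.

We will repeat the search with ties retained and record the ambiguous fraction. Each sample will then be assembled. An allele will be named only if its complete gene distinguishes it and remapped reads agree at the distinguishing positions. Variants with independently supported differences will stay separate.

Manure and compost will be compared using this resolved gene list. With each read counted once, copies per 16S gene will equal (gene reads / gene length) / (16S reads / 16S length).

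Hosts will be inferred tentatively from flanking genes. Similar gene and contig depths will support that context. Higher gene depth will suggest additional contexts, and higher contig depth will suggest that some copies lack the gene.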